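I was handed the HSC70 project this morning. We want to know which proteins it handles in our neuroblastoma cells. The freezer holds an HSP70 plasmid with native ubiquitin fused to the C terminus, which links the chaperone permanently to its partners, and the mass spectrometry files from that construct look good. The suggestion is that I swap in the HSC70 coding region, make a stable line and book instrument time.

Before I copy this backbone, I need to think about its ubiquitin. It still has lysine 48, which can seed the chains that the proteasome recognizes. HSC70 already helps deliver clients for destruction, so my bait could disappear along with everything it traps. The good HSP70 files are no reassurance, because HSP70 tolerates a fusion that can leave HSC70 with practically no hits.

So my first job is to introduce K48R. I will put it in the HSP70 plasmid too, or any comparison would confuse chaperone differences with ubiquitin differences.

I also need matched controls missing the final two glycines (ΔGG), and a ubiquitin-only construct. If the blot shows a ladder for the active bait and none for ΔGG, I can book about twelve denaturing purifications of each. I will look for HOP, HIP and HSP90 before trusting unfamiliar names.

I should remember that degradation is only the likely explanation, and that the support comes from a single cell line. I could compare both variants' ladders with and without a short proteasome block, although that diagnostic is unproven. The mutagenesis primers get ordered today regardless.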